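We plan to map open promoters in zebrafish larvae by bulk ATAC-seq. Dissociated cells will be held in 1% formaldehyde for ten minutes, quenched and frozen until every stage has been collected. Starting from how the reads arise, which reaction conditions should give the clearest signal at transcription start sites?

Reads mark Tn5 insertions, so transcription start site (TSS) enrichment compares promoter insertions with flanking background. Fixation lowers that ratio. In lightly fixed human B cells, tagmenting at 55 °C instead of 37 °C raises it about 1.5-fold and adds mitochondrial reads, although heat lowers it in native nuclei. Insertions can shift among peaks without changing the fraction of reads in peaks (FRiP), so measure both.

Zebrafish cells need a check. Split one fixed sample between both temperatures in replicate, at about 1 million reads per library. Expect higher enrichment at 55 °C, and adopt it if that appears with steady common-peak FRiP and acceptable mitochondrial reads.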